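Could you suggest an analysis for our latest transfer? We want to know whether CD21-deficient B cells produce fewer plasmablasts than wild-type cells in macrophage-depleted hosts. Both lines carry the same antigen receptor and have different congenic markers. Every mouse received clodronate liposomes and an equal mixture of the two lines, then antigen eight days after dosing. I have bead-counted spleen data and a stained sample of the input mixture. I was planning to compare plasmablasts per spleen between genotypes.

A quick tally after clodronate can mistake wholesale B cell loss for defective priming. That happens when treated spleens with shrunken pools are compared with control spleens, and it calls for expressing subsets relative to total B cells. Your two genotypes share each spleen, however. The denominator would cancel from their ratio, so go ahead with counts.

1. Separate the lines by congenic marker and gate plasmablasts identically, allowing for dim CD19 on CD138-positive cells.

2. Multiply each line's plasmablast events by beads added ÷ beads acquired, then scale to the whole spleen.

3. Divide the deficient count by the wild-type count in each mouse, and divide that by the measured input ratio.

4. Test whether the mean log ratio differs from zero, accounting for experiment, and plot the paired counts.

A ratio reliably below one means that the deficient cells yield fewer plasmablasts in these hosts. Experience of pool loss varies among labs, so check total B cell numbers yourself if you later add a control liposome arm.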